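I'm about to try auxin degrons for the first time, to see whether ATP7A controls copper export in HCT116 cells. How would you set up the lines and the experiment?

Use AID2, which pairs OsTIR1(F74G) with 5-Ph-IAA and leaks much less than the original system. Obtain HCT116 with OsTIR1(F74G) at AAVS1, or make that first, then knock mAID-mClover into the ATP7A C terminus, which is cytosolic. HCT116 is male and ATP7A is X-linked, so there is only one allele to tag. Allow two to three months and keep two or three sequenced clones.

The tail carries trafficking signals, so check that tagged ATP7A sits at the trans-Golgi, disperses with copper and leaves cellular copper normal. If it doesn't, tag the N terminus. Then blot unboiled samples after 0, 1, 2, 4 and 8 hours in 1 µM 5-Ph-IAA, and choose the earliest time giving about 90% loss.

For export, deplete first, load with 20 to 50 µM copper chloride for two hours, wash, and chase in medium containing 100 µM bathocuproine disulfonate to limit reuptake. Keep the ligand present throughout. Measure cells and medium by ICP-MS over four hours, expressing retention relative to time zero because loading will differ. Copper-65 helps distinguish your pulse from background.

Run three independent experiments with vehicle and ligand-treated untagged controls. Slower export that recovers after ligand washout would be convincing. If degradation is poor, a straight knockout should be viable. Use trace-metal tubes and include cell-free blanks.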